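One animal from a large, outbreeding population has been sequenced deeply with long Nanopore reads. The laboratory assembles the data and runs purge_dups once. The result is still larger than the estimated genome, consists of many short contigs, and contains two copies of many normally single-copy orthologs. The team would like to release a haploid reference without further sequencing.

Question 1. What would a hurried release get wrong?

It would present alleles as separate loci. Even after more purging, contigs would remain broken wherever the divergent haplotypes had forked the assembly graph.

Question 2. What should the team do instead?

They should filter the reads and assemble anew, provided half their coverage is enough. They align reads to the full assembly, flagged haplotigs included, with LAST and last-split, discard only those assigned to haplotigs, and rerun Flye from the beginning. They repeat this until purge_dups flags nothing, resetting its cutoffs each time because filtering roughly halves local depth. Every assembly is kept, along with its size, N50 and BUSCO scores.

Question 3. Is the final round the one to release?

It may not be. They should pick the best balance of contiguity and low duplication among rounds that preserve completeness, verify mostly full depth with the original reads, and polish the resulting haplotype mosaic. Experience with the method is limited, so the once-purged draft is the baseline to beat.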